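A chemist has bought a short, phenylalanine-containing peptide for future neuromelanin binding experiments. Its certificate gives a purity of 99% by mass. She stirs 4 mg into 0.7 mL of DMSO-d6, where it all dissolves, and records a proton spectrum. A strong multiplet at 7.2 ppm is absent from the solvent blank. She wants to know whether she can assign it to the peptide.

The whole sample dissolved, and that fixes how large an impurity signal can be.

Start from the fact that a fully relaxed peak's area is proportional to the number of contributing protons in solution. Let a solid of mass m contain a fraction c of freely soluble impurity, and let a fraction f of the main substance dissolve. The tube holds mc of impurity and mf(1 − c) of that substance, giving a mass ratio of

R = c/[f(1 − c)].

For washed neuromelanin, f is only around 0.05, which magnifies loosely associated compounds about twentyfold. That is why its first extract can show a misleading 7.2 ppm peak, and why its assignments require repeated extraction of the pellet and diffusion measurements.

Here f = 1 and c = 0.01, so R is about 0.01. Nothing has been enriched, and no pellet exists to extract. She should assign the spectrum as usual, checking that the multiplet integrates to five protons per phenylalanine against a resolved peptide signal, and attribute it to the peptide.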